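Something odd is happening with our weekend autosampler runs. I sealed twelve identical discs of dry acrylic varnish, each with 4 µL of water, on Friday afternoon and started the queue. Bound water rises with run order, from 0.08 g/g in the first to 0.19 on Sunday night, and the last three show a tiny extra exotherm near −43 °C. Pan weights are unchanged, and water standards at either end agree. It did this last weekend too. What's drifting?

Most likely the samples are drifting, because dry acrylic keeps absorbing water for days. Run order is also soaking time, from almost nothing to over two days. Steady weights and standards argue against leaks or instrument drift, and water entering the varnish drops out of the free water peak, so it gets counted as bound.

The exotherm fits too. Assuming it appears on cooling, −43 °C is about where tiny isolated water droplets freeze without a nucleator. This freezing bound water appears only once enough water has penetrated the film. Integrate it on cooling, because it merges with free water on melting.

To confirm, seal pans 72, 24 and 2 hours ahead and run them back to back in shuffled order. Bound water should follow time since sealing. Use a fresh pan for each point, since freezing can alter the film. If it follows position instead, check for a warm spot in the tray.

For routine runs, immerse weighed discs in excess water for about a week, then reweigh for total water and seal. A few thermal cycles won't replace the soak. Weigh spare discs daily, and if they haven't plateaued, soak longer or stagger preparation to give equal, stated soak times. Storing sealed pans at a fixed temperature until the result plateaus may also work, but check it against immersed discs.

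Don't assume that 0.19 g/g is the endpoint. Keep both weekends' data, because plotted against the square root of time since sealing, they already give you a useful uptake curve.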